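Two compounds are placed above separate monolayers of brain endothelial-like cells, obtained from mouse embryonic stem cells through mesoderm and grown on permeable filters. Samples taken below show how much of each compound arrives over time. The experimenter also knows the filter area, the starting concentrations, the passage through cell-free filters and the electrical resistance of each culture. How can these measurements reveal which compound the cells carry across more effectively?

Measure transport on the resistance plateau, about days 5–10 after seeding, having fed the cells daily with medium containing 10 µM retinoic acid. The reason follows from the routes a compound can take.

Receiver accumulation obeys dQ/dt = Papp × A × C₀, for area A and donor concentration C₀. Filter and cells lie in series, so the monolayer's permeability follows from 1/Pe = 1/Papp − 1/Pblank.

Within the monolayer, transport through cells, T, runs parallel to leakage between them, L. Thus Pe = T + L, and two similarly sized compounds give the ratio (T₁ + L)/(T₂ + L). As L grows, this approaches one, and the filter correction cannot restore the difference.

Electrical resistance, taken as (reading − blank) × area, rises as L falls. Many human iPSC layers peak at two days, whereas these mouse layers have less than half their eventual resistance on day 3. Coating also affects L, so choose collagen IV/fibronectin, which gives about double the resistance of laminin-511.

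Because this timing is known from one line, confirm your own plateau, and estimate L with a size-matched, non-transported control.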